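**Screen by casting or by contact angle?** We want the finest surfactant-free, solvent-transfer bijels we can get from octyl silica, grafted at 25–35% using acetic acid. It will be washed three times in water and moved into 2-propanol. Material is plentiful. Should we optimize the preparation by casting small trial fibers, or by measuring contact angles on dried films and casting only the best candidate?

**Best answer:** The standard objection to trial casting is wasted material, and you have plenty.

Your preparation crosses from water to alcohol, and your shortcut tests a dry surface. Charge acquired in one liquid can persist into the next, while a proxy measured elsewhere barely responds.

Dodecyl silica shows this. Three washes leave it near pH 3, and raising that to 7–8 makes domains up to about tenfold finer, with only a small drop in contact angle. The cause is unknown, so for octyl I'd treat it as a suspicion. A film screen could have you selecting among uniformly acidic, underperforming batches.

Cast the fibers, and make the last aqueous pH a variable. Divide washed silica at 25%, 30% and 35% into three portions each. Leave one untouched, and adjust the others to pH 7 and 8 with 0.1 M NaOH before exchanging twice into 2-propanol. Octyl networks may remain micrometer-scale, so choose the combination with the smallest pores across the entire fiber.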